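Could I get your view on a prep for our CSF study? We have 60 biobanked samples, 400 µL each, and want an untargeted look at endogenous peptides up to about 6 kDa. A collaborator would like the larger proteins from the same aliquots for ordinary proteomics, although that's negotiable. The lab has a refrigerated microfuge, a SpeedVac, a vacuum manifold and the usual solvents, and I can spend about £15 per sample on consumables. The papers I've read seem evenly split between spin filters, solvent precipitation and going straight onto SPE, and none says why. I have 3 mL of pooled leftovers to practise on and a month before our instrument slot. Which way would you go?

I'd use 30 kDa regenerated cellulose spin filters under denaturing conditions, followed by SPE. Your collaborator gets the retentate, and the filter, cartridge and tubes should come to roughly £10 per sample. A 10 kDa membrane sounds more logical, but loses more of your larger peptides.

Thaw on ice, add a few heavy peptide standards if you have them, and mix each sample with 400 µL of 6 M guanidine hydrochloride in 100 mM TEAB to release peptides from albumin. Reduce with 5 mM TCEP and alkylate with 15 mM iodoacetamide, for 30 minutes each. Prerinse a 0.5 mL filter to remove glycerol, then pass the sample through in two loads at 14,000 g and 20 °C, about 20 minutes each. Wash with 200 µL of 3 M guanidine and combine the filtrates. Freeze the retentate, and tell your collaborator it is already alkylated.

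Acidify the filtrate to pH 2 to 3 with TFA, load onto a 10 mg HLB cartridge, wash with 0.1% TFA and elute with 60% acetonitrile containing 0.1% TFA. Dry in low-bind tubes, redissolve in 15 µL of 2% acetonitrile with 0.1% formic acid, and try injecting a third.

Precipitation with two volumes of acidified acetonitrile is cheaper and better if filters shed polymer or recover poorly, but larger peptides can go down with the protein, and CSF pellets are tiny. Direct SPE involves the least handling and suits targeted assays, but here it would carry protein onto your column and complicate sharing.

Your pool gives seven aliquots, so run three by filtration and three by precipitation, keeping one as a study QC, and include blanks. Beg a few hours of instrument time beforehand to compare identifications, reproducibility and coverage at 3 to 6 kDa. Stay with filters unless precipitation clearly wins. For the real samples, use one filter lot, balance groups across batches of twelve, and flag any with blood contamination.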